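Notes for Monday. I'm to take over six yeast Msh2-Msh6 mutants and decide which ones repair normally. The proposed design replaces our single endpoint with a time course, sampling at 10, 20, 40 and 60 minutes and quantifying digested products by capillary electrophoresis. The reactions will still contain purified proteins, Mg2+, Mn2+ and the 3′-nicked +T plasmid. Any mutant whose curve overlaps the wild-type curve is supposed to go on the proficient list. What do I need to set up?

More time points will describe the reaction better, but they will all describe one buffer. That bothers me because Msh2-Msh6-S1036P supports full repair at 100 mM KCl and loses repair at 140 mM, where wild type loses none. Its activation of Mlh1-Pms1 is salt-sensitive. That happens in the tube, before anything reaches the capillary, so I can't count on a better detector to expose it. I know of just that one mutant behaving so, which gives me no way to predict my six.

The essential addition is therefore a second salt concentration. If protein is short, I'll give up time points to afford it.

I'll begin with a spreadsheet listing the volume and KCl concentration of every addition, including protein diluent. Summing concentration times volume and dividing by the final volume gives me total KCl. Dilute preparations need more volume and bring more salt, so I'll balance each against wild type.

Then I'll run mutant and wild-type curves together at 100 and 140 mM total, with a reaction lacking Mlh1-Pms1 at each for background. I'll clean up all samples the same way, since leftover salt can affect capillary injection.

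Next I need nicking itself, by denaturing gel and Southern blot. That also gets both concentrations, because S1036P's activation recovers at 100 mM.

Could I save work by showing that repair weakens with nuclease-dead Mlh1-Pms1-E707K? No, because S1036P passes that test at 100 mM with its defect unseen.

I'll read the wild-type curves first. If they sag at 140 mM, I'll try 120 mM. If they hold and a mutant's curve sags, I'll log a salt-sensitive defect. A mutant goes on the list only when repair and nicking both match wild type at both concentrations, and I'll head the list "Proficient in vitro at 100 and 140 mM total KCl."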